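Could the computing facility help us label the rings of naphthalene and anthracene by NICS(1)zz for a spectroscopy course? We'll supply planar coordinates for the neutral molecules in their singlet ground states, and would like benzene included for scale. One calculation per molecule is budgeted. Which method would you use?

One calculation each leaves dependence on method unseen, which matters if reasonable methods disagree about the category. Vesicle fusion assays, for instance, can replicate nicely yet change when the fluorescent probes are swapped between vesicle populations. For these molecules the concern is the lowest triplet, where unrestricted B3LYP overstates antiaromaticity by about 10–30 ppm and can mislabel a ring near zero.

Your request involves neither a triplet nor a borderline ring. These closed-shell ground states are strongly aromatic by all the standard methods.

We'll run ordinary restricted B3LYP-GIAO with 6-311G(d), once per molecule, and report −σzz at 1 Å above each ring centre. Expect every ring to be clearly negative, with benzene near −30 ppm.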